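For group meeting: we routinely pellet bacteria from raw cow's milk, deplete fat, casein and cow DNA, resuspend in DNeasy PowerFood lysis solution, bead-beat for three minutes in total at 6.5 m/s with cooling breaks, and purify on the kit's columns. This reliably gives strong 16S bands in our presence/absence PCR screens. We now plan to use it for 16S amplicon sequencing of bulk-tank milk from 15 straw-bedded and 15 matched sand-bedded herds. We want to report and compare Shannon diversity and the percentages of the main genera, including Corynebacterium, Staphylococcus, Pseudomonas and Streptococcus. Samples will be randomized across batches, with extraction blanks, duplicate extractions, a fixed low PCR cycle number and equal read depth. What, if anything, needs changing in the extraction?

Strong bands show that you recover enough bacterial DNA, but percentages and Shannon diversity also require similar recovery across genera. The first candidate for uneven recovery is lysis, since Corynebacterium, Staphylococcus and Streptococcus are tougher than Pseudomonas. Your protocol relies on force to breach those walls, and a presence/absence screen has never tested how many withstand it. If one genus survives more often than another, its percentage falls in every duplicate alike. Straw and sand may supply different amounts of that genus, so the distortion could also alter your diversity comparison.

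You could not tell from the speed and duration whether this matters. Experimental evidence from raw milk is what indicates that it does: adding wall-digesting enzymes tends to raise the Staphylococcus and Streptococcus percentages and Shannon diversity, even when beating is already vigorous and the bands look no different. The basis is narrow, and outcomes vary among laboratories.

I would give the resuspended pellets 30 minutes at 37 °C with lysozyme and mutanolysin, then 30 minutes at 55 °C with proteinase K. Keep your beads and columns afterwards, because enzymes alone can yield too little from low-count milk.

To confirm the benefit in your hands, split a couple of milks from each bedding type and sequence duplicate extractions by the old and new methods. Judge them by composition and diversity, and retain the enzymes unless the methods agree as closely as the duplicates do.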